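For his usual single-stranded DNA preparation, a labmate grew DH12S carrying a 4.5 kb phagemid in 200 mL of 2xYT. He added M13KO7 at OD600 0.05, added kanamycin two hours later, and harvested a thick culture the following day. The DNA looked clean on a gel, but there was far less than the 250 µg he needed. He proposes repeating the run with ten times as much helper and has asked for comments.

Wait until the full culture reaches an OD600 of about 0.6 before infecting it. For this strain and helper, yield is governed by the number of cells initially infected, and it levels off near that density. Starting at 0.05–0.1 costs several-fold, however thick the culture becomes. Additional helper achieves nothing once almost all cells are infected, while diluting afterward to encourage growth can leave no detectable product.

The repeat should run as follows.

1. Grow 200 mL in 2xYT with phagemid selection in a 2 L baffled flask, at 37 °C and 225 rpm, to OD600 0.6. For more DNA, add flasks, because fuller ones aerate poorly.
2. Add helper at a multiplicity of infection (MOI) of 3–5, using pfu = MOI × OD600 × 8 × 10⁸ × mL. Here that means about 3–5 × 10¹¹ pfu.
3. Incubate for 30 minutes unshaken, then shake for 90 minutes.
4. Bring kanamycin to 75 µg/mL and shake overnight without adding medium.
5. Check production by digesting the particles from 1 mL for an hour at 42 °C in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K. A 0.7% agarose gel should show a strong phagemid band, perhaps beneath a faint helper band.
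6. Clear and filter the supernatant, add 0.2 volumes of 30% PEG-8000 in 3 M NaCl, and hold at 4 °C for at least an hour.
7. Pellet the particles, lyse them in 2% SDS at 70 °C for 20 minutes, add plasmid-kit neutralization buffer, and clarify.
8. Purify on a high-capacity anion-exchange midi column, checking its rating first. A good flask can exceed 300 µg, with A260/A280 near 1.8.

Support for this advice is limited to one host, helper and backbone, and experience in other labs is mixed. He should first use step 5 on small cultures, comparing both densities at one MOI, with and without dilution.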